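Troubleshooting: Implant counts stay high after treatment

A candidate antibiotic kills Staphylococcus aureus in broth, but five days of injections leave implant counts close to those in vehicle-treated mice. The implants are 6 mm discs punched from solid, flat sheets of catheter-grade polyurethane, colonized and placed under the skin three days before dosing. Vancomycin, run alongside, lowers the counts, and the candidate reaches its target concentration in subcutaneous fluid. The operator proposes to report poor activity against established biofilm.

That interpretation is reasonable. A negative result deserves extra suspicion when the implant is a length of intact tubing, because its lumen has no flow and fills with tissue and immune cells that may shield bacteria from the drug. The remedy there is to split the tubing before inoculation and place it open side down. These implants are flat, solid discs. They have no channel to plug, and their biofilm already faces tissue, so keep the design and complete the ordinary checks.

1. Confirm that all discs were prepared alike, with overnight serum coating, 90 minutes at 37°C in about 10⁶ cells/mL, and a rinse. Counts from spare discs should show even adhesion.
2. Review the surgical records. Discs should have lain flat and apart, with the same placement in all groups.
3. Check that untreated counts had leveled off when dosing began. Three days is only an estimate until a time course in your own mice supports it.
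4. Verify that doses were given on schedule and that sonication and plating were identical across groups. The vancomycin response already shows that the assay can detect an active drug.
5. Average the log10 CFU values from each mouse. Subtract the candidate group's mean from the vehicle group's mean, and give a confidence interval to show how large an effect remains plausible.
6. Compare the final counts with those from mice sampled before treatment, adding that group to the next run if it is missing. This distinguishes killing from suppression of growth.
7. Repeat the experiment on a separate occasion.

If the checks pass and the interval excludes a useful reduction, report that the candidate has little activity against established biofilm on these discs at this regimen. There is no reason to cut or reshape the implants.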